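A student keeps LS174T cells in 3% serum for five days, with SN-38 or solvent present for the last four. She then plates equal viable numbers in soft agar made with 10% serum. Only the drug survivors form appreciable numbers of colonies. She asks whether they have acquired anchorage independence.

**Why might the solvent wells be nearly empty?** Several days in low serum can suppress an existing ability to form colonies, and full serum in the agar need not restore it.

**What should she run?** She should repeat the pair alongside untreated cells grown in 10% serum from seeding, comparing colonies per viable cell plated. This also checks the thinly documented serum effect in her hands.

**What if survivors exceed only the low-serum control?** She should report increased growth after low-serum culture, since the drug may only have preserved or restored what the cells could already do.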